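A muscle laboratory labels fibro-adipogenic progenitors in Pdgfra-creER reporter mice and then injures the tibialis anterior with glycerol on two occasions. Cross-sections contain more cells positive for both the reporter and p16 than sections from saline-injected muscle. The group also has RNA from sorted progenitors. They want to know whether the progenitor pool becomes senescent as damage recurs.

The calculation follows from what happens to a labeled cell. It may remain a progenitor, become an adipocyte, as glycerol injury encourages, or take another fate. All three outcomes keep the reporter. Hence

labeled positives = Σ (cells of a type × fraction of that type staining).

The sum can grow through new adipocytes alone, even if progenitors stain no more often than before. RNA from sorted cells cannot apportion it, since dissociation discards most mature fat.

Recovering the progenitor term requires a marker of present identity. Stain p16 together with perilipin and PDGFRα, and use optical stacks to decide whose nucleus is positive. Separate labeled cells into adipocytes, perilipin-negative PDGFRα-positive progenitors, and the remainder. In each mouse, count every type's total (N) and positives (P) per area. Then P/ΣP locates the signal, while N and P/N, compared with saline controls, distinguish more cells from more frequent staining. Progenitor senescence needs at least a raised progenitor P/N.

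Adipocytes appear to carry most such signal in repeatedly injured marrow, but that evidence is narrow and may not transfer. These counts will show whether muscle behaves similarly.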